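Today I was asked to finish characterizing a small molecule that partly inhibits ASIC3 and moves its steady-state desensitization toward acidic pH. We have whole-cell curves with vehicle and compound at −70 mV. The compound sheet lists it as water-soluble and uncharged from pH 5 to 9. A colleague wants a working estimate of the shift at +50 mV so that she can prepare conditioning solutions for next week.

I will carry the measured shift over as the working estimate and center her solutions on the existing curves. To get it, I will fit normalized current to 1/[1 + 10^(n(pH50 − pH))], letting each slope vary, and subtract the compound midpoint from the vehicle midpoint.

When would that mislead me? With amiloride it would, because positive voltage pushes that cation out of the pore, and most of its desensitization shift goes too, even though its other gating effects remain. That argument needs a charge for the membrane field to act on. Our molecule is neutral in every solution she will use, so I have no electrostatic reason to discount its shift or to design around a tiny remnant.

She can therefore prepare the ordinary series spanning both curves. She should rest cells at pH 8, condition long enough to equilibrate, and test at pH 6, with unchanged calcium and concurrent vehicle controls. I will label the number as an estimate from −70 mV that says nothing about the binding site. Her recordings will supply the actual value.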